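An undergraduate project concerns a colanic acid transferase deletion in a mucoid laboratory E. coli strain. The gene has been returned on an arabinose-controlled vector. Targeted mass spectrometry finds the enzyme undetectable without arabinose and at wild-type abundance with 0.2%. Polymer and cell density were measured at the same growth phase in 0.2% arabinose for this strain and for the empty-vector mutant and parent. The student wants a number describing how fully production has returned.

Each polymer reading depends on both the amount of cells and their output, so begin by dividing it by culture density. Write the resulting values as W for the parent, M for the mutant and C for the strain with the restored gene.

Whether C is a fair test depends on enzyme supply. It can mislead when a leaky multicopy vector already provides enough and induction creates a harmful surplus. In that case the uninduced culture may be the one that shows rescue. Here the protein measurements exclude that explanation: induction brings the enzyme from undetectable to its normal abundance. The induced culture is the appropriate test, and no search for a gentler dose is needed.

Deleting the gene removes W − M units of output. Returning it adds back C − M. The percentage recovered is therefore 100 × (C − M)/(W − M), using the 0.2% arabinose values throughout. Calculate it across independent cultures and report the spread. A value near 100 indicates full complementation, while one near zero means that a normal amount of this protein has not repaired the defect.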